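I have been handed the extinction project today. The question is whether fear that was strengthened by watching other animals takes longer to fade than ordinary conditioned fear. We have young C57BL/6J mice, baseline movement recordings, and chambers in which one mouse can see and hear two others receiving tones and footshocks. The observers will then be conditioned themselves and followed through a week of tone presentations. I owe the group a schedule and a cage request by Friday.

Freezing during an observer's own conditioning depends partly on how it was housed around the time it watched. C57BL/6J observers isolated from only a day beforehand acquire fear less well. I might have ordered single cages to make them more interested in the demonstrators, but that would lower the start of my extinction curves, and I could mistake weak learning for quick recovery.

So I will request stable, compatible, same-sex groups of about four, housed apart from demonstrators for two to four weeks. Each group goes into a clean cage together 24 hours before we begin.

Every observer first gets five minutes in the chamber with one unsignaled shock of 0.5 mA for two seconds, since the effect is only established with that priming. It then watches two demonstrators receive ten pairings, one every 120 seconds, each shock ending a 30-second tone. Waiting mice stay outside the room, because they can learn from distress calls.

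The line I must underline is that everyone goes back to the usual cagemates overnight. We repeat observation the next day, hold each observer alone in a clean cage for about 15 minutes, and give five tone-only trials followed by five pairings.

I will score freezing as 100 × seconds immobile ÷ seconds scored, using 30 seconds for tones alone and the 28 preshock seconds for pairings. Trials 1–6 show socially acquired fear, because trial 6 is scored before its shock. Trials 7–10 show direct acquisition, which I must confirm before interpreting extinction.

I need identically housed and primed controls whose demonstrators get only tones, plus an unpaired group for nonassociative freezing. A pilot will set a shock level below ceiling.

The housing evidence is thin and comes from young mice in mixed cages, and it says nothing about extinction itself. To check it here, I would cross housing with observation and test the interaction.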